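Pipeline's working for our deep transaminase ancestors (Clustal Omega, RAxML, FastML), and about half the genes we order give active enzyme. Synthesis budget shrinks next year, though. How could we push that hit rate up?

My first change would be replacing Clustal Omega with MAFFT L-INS-i, which tends to give more accurate deep ancestors, and cross-checking with PRANK guided by your tree. Remove fragments, run both, and check disagreements against a structure. If you keep Clustal Omega, let it build its own guide tree for targets near the root, since in divergent, gap-rich families with short deep branches even the correct tree can worsen those nodes. Then inspect FastML's indel calls, because one wrongly retained or deleted loop can kill an enzyme.

Next, choose the substitution model by fit, use the same one in RAxML and FastML, and add homologues that break long branches near your targets.

Your previous orders give you a free test of these changes. Rerun those nodes and see whether the failures change more than the successes. Check whether activity tracks mean posterior, excess length, ambiguity near the active site or AlphaFold confidence, and rank new candidates by whatever separates them. Model the dimer, since both subunits usually build the PLP site. As a starting filter, I'd favour well-supported nodes with mean posteriors above about 0.85 and active sites that agree between alignments. If a target fails, order a better-supported neighbour, and make close alternatives by mutagenesis.

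Some hits may already be in your freezer. Express insoluble ancestors at 16 to 18 °C or as SUMO fusions. Retest soluble ones with 0.1 to 1 mM PLP, several donor and acceptor pairs, and temperatures up to about 60 °C, as deep ancestors can prefer different substrates and warmer conditions.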